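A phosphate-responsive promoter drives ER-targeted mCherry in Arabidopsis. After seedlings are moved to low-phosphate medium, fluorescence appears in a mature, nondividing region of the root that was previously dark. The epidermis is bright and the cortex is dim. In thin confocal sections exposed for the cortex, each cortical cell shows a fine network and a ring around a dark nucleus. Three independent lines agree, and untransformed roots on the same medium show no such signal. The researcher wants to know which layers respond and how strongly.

Question 1. What would a hasty report get wrong if it dismissed the cortex as a halo from the epidermis?

Answer. It would discard real expression. Halos arise when an ER-targeted construct also yields free mCherry, which is small enough to pass through plasmodesmata. Receiving cells then show fluorescence throughout the nucleus and cytoplasm, while the source cells show ER signal. These cortical cells have dark nuclei, perinuclear rings and a network. Their mCherry is in the ER, where protein generally stays in the cell that made it. The ordinary reading is therefore right, and the cortex expresses the reporter.

Question 2. How should the two layers be measured?

Answer. The standard procedure is enough. First, choose settings that detect the cortex without saturating the epidermis, and keep them fixed across samples. Second, outline cells in each layer at matched positions along the root and record their mean intensities. Third, subtract the background measured in the same layer of untransformed roots on the same medium. Fourth, average the cells within each root, and treat roots as the replicates. Fifth, compare low-phosphate roots with roots kept on full medium, for each layer and line. Nothing needs to be subtracted for protein movement, and no new reporter is needed to explain the dim layer.

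Question 3. What can the researcher conclude, and which observation carries the most weight?

Answer. The promoter responds in both layers, with strong reporter accumulation in the epidermis and weaker accumulation in the cortex. The ER pattern in the dim cells carries the most weight. Inheritance cannot account for it, because the signal appeared in cells that had stopped dividing. Nor can stray light, which would not trace each cell's own ER. Agreement among the lines argues against an insertion-site effect, although it could not have excluded mobile protein by itself, since all three carry the same construct.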